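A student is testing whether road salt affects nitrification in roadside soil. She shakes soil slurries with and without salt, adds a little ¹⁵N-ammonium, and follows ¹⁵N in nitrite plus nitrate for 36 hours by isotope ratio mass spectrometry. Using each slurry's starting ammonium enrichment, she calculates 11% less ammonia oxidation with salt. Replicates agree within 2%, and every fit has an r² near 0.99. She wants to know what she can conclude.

**1. Could the true rates be equal?**

Yes. Mineralization supplies unlabeled ammonium, lowering the pool's ¹⁵N fraction, F. If F averaged 90% of its starting value in controls and 80% with salt, identical rates would appear 11% apart.

**2. Why don't her precision and good fits settle it?**

All slurries within a treatment carry the same bias. Even an exponential halving of F, which understates the rate by nearly 30%, barely bends the line.

**3. What should she do before blaming salt?**

She should repeat the incubation, measure F at every sampling, and divide each ¹⁵N accumulation rate by the time average of F. Alternatively, she can run chemically matched slurries for both treatments with the label in nitrite, which makes ammonium labeling irrelevant. With f as nitrite's mean ¹⁵N fraction, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N. Because soil can consume nitrite in other ways, she must verify that the lost label appears in nitrate. Only a decrease that persists supports inhibition.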